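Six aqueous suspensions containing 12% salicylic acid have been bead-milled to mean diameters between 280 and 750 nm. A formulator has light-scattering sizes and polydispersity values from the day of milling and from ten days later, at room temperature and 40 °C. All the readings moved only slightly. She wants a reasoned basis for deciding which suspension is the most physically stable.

Start with what milling produces, which is a spread of crystal radii. A crystal of radius r has solubility S = S₀ exp(2γV/rRT), where S₀ is bulk solubility, γ interfacial energy, V molar volume, R the gas constant and T absolute temperature.

Since S rises as r falls, liquid in balance with small crystals is supersaturated for large ones. Drug therefore moves from small to large. Finer milling strengthens the driving force, while appreciable solubility and warmth speed the transfer.

Now consider the measurement. One micron-sized needle absorbs the mass of many nanoparticles, so needles remain scarce. They can settle or miss the diluted aliquot, leaving the surviving nanoparticles to give an almost unchanged size. Steady readings thus cannot establish that growth is absent.

It follows that the crystals must be sought directly. Inspect undiluted, redispersed samples by optical microscopy at 200× and 500×, fresh and after ten sealed days at each temperature. Reject any batch with needles over 2 µm, and rank only the remainder. The finest batch may well be among those rejected.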